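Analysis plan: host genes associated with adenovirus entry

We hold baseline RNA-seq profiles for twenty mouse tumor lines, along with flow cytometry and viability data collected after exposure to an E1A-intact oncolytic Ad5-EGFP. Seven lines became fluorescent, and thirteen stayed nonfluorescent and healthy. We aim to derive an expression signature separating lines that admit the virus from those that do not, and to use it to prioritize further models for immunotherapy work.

Classify all twenty lines by new E1A expression before fitting any signature. Some of the thirteen may admit virus and stall before EGFP becomes detectable. A model trained on fluorescence would treat them as entry failures and could steer us away from tumors that respond to therapy.

To assign labels, expose each line and a permissive human control to 0, 10, 100 and 1,000 PFU per cell. Immunoblot at 24 and 48 hours, using an immediately washed sample to account for inoculum. Settle weak signals by RT-qPCR, including reactions without reverse transcriptase. Any new E1A makes a line positive. A negative label requires no signal at the highest dose and a working control.

Then compare baseline expression between these classes, selecting genes within each cross-validation fold. If nearly every line is positive, report that the panel cannot support an entry classifier. Analyze EGFP separately as transgene output.

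The signature will not establish therapeutic benefit. Evidence that dark lines respond is narrow, so check prioritized models for MHC I and CD80 induction and for efficacy in immunocompetent mice.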